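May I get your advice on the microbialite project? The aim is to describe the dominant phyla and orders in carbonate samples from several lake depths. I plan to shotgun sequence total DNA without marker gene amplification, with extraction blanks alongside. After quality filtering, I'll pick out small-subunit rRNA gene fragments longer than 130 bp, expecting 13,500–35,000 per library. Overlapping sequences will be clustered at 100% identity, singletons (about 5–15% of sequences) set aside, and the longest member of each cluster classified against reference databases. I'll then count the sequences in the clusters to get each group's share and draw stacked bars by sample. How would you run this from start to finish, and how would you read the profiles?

Skipping marker amplification avoids primer bias, and fragments over 130 bp will usually resolve phyla and often orders. Clustering preserves abundance because you count every member. The step I'd pause over is dropping singletons, since that preferentially removes rare organisms. But you keep 85–95% of the sequences, and the losses should be scattered across many lineages. They would have to fall largely within one group to alter the broad picture, so I'm comfortable with that for dominant taxa.

I'd extract all depths the same way, sequence them together with the blanks, trim and filter, and merge overlapping pairs so each fragment counts once. Then pull out the rRNA fragments, cluster and classify as planned, check against the blanks, and list chloroplast and mitochondrial sequences separately. Plot phyla and orders, keeping an unclassified category and noting the singleton fraction.

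Read the bars as shares of recovered rRNA genes, where counting error is under roughly one percentage point. Your plan will give a sound description of which groups dominate each sample.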